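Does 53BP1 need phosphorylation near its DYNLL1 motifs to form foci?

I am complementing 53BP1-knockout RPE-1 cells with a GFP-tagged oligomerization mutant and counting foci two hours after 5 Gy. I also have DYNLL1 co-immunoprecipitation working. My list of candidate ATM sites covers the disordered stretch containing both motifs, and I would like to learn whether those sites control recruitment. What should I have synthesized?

Most people would turn every site into alanine, perhaps sparing the three-residue anchors. However, DYNLL1 holds roughly eight residues. Replacing a serine five positions before one anchor can weaken binding and add to the effect of a substitution in the other motif. With oligomerization disabled, even a partial loss can nearly eliminate foci and mimic a requirement for ATM.

Order a main construct with alanines only outside the footprints, defining each as the anchor, at least five preceding residues and a small downstream margin. Leave borderline sites alone. Then order the protected substitutions individually and combined. Make sure the construct testing the second motif keeps the serine upstream of the first.

Compare foci and binding with your parent and a mutant lacking both anchors. Stay in the oligomerization mutant, since an intact domain can hide the defect.

Run the pulldowns before and after irradiation. Unchanged binding favours direct damage to the binding site without proving it, so also compare unphosphorylated wild-type and mutant fragments. Normal foci with the main construct clear only the sites you removed.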